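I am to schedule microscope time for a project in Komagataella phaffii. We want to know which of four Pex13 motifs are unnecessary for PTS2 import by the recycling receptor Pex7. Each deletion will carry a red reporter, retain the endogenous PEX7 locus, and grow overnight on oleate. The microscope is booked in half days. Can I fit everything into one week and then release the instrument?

What gives me pause is that "unnecessary" would rest on a final output, measured with the supply of working parts left at full strength. If a fraction of that supply is enough, output will hardly register a serious loss. Old mice can produce nearly youthful sounds from the inner ear after losing many of the cells that generate them. The reason is unsettled, though possibly the survivors suffice.

My reporter could be as uninformative about Pex7 traffic as those sounds are about cell numbers, and I would discard motifs that matter. Budding yeast imports normally on roughly tenfold less Pex7. I only suspect a similar reserve in this species, so I need to measure it.

I will book a calibration session first, putting Pex7 under adjustable expression in wild type and following protein by immunoblot and import by imaging. Tenfold down is my starting guess, and I will back off if import fails. A second booking will compare every deletion with wild type at native and matched reduced levels. Between them, I will pellet organelles from native-expression cells to look for stranded Pex7. I should keep the instrument until that second comparison is done.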